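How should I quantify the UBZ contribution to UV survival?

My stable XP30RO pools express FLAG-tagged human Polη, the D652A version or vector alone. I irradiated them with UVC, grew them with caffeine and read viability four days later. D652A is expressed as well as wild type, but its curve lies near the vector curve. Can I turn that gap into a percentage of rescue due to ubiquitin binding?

Not yet, because a mutated UBZ can be more harmful than an absent one. Despite normal expression, point mutants can be scarce on chromatin, while residues 1–511 with a nuclear localization signal get there and rescue considerably.

Make that truncation, plus a full-length PIP2 mutant to account for the missing PCNA-binding box. Fractionate all pools, with and without UV. If D652A is chromatin-depleted and rescues less than the truncation, calculate your percentage from the truncation versus the PIP2 mutant. Also compare both lengths with every PIP box disabled, since those motifs can conceal a real UBZ contribution.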